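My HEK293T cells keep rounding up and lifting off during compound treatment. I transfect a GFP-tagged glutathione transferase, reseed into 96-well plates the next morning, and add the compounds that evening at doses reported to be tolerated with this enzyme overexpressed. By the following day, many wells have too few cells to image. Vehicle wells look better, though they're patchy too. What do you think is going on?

My best bet is that the cells are poorly attached before the compounds arrive, since the vehicle wells are patchy too. HEK293T cells grip weakly, and yours are transfected, trypsinised and dosed in little more than a day. Coat the wells with poly-D-lysine (50 to 100 µg/ml for an hour, then rinse well), seed about 15,000 to 20,000 cells per well, and wait 24 hours before dosing. Add compounds as a warm 2× solution down the wall, without aspirating, and keep DMSO matched and ideally at 0.1% or below.

The extra loss in treated wells probably reflects real toxicity on top of that. The published doses may come from a stable line, whereas transient transfection leaves many cells with little enzyme, and the GFP tag could reduce its activity. Sparse cultures also tend to be more sensitive. Run a threefold dilution series down from the reported dose, and try a 4 to 6 hour exposure if your readout allows. Transfection stress is the third candidate, for which I'd halve both DNA and reagent.

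One plate should separate these. Compare untransfected, GFP-only and GST-GFP cells on coated and uncoated wells, with vehicle and three doses. Photograph them before dosing, just afterwards and the next day, before any wash. Bare patches straight after pipetting mean mechanical loss, while gradual, dose-dependent rounding despite coating means toxicity. If only transfected cells look poor in vehicle, blame the transfection. If GST-GFP cells fare no better than GFP-only cells at toxic doses, the fusion isn't protecting them.

For imaging, skip the washes, or fix by adding an equal volume of 8% formaldehyde directly to the medium. If losses persist, transfect directly in the coated plate to avoid reseeding, or make a stable pool.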